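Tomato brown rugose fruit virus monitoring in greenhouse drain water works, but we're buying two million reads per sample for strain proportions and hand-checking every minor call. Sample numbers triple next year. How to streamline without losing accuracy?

You can probably cut depth severalfold and review only the exceptions. ToBRFV is just 6.4 kb, so 200,000 on-target 150-base reads give over 4,000-fold mean coverage. Your existing data can show whether that is enough.

1. Choose the smallest proportion that would change a decision, perhaps 5%, and an acceptable error.

2. Take about 30 hand-checked samples, including weak and mixed ones, and subsample each several times to 500,000, 200,000, 100,000 and 50,000 reads. Buy about twice the lowest amount that preserves your calls and proportions.

3. Turn your manual checks into filters. Start with 1,000-fold depth at informative sites, 3% frequency, base quality 20 and two supporting mutations per strain where available, with any primers trimmed. Test these on a separate set of reviewed samples.

4. Review only new strains, borderline calls, poor mixture fits, possible resistance-breaking changes and batches with dirty blanks.

5. Include a blank and a known mixture in each run, duplicate 10% of samples from RNA, and audit 5% of automatic passes.

If you use shotgun sequencing and few reads are viral, switch to tiled amplicons first. For weak samples, duplicate reverse transcriptions help more than extra reads. Get a quote before cutting depth, because library preparation may dominate the bill, making smaller reaction volumes the better saving.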